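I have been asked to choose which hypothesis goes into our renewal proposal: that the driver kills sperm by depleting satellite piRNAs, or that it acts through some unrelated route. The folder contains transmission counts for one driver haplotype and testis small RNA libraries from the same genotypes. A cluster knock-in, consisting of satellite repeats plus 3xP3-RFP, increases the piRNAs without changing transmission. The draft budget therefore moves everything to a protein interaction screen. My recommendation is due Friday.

A quick recommendation would discard the piRNA hypothesis before it has had a fair test. The RFP promoter remains in the cluster and might change how transcripts are made or routed, giving RNAs that appear in libraries but do no work. Neither deeper sequencing nor larger crosses would expose that. The concern rests on one construct, with no tested mechanism, but checking costs far less than the screen.

My first budget item is therefore marker removal. If loxP sites flank RFP, I will introduce Cre, keep nonfluorescent chromosomes, and segregate Cre away. If they do not, I will edit or rebuild the allele. PCR must show RFP absent and the repeats present.

Next I will compare the original chromosome with both knock-in versions in a common background, letting the RFP-free version decide. I will sequence small RNAs from each assayed genotype and examine the host cluster, using an empty, markerless insertion to control for disruption.

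I need at least ten fathers per genotype. For each, corrected transmission is D/(D + wN), where D and N count driver and non-driver offspring. The viability term w is the driver to non-driver ratio from heterozygous mothers, where sperm killing cannot operate.

I will also budget for raising the RNAs from the satellite itself. Kipferl knockout is a candidate, but I can count it only after replicated sequencing shows more of these small RNAs in our experimental males' testes. Even then it is only supporting evidence, because other repeats respond too.

Finally, I want several driver haplotypes, each checked for RNA depletion against a non-driver with equal repeat copy number. Extra RNAs may help only where they are depleted.

On Friday I will recommend deferring the switch. Suppression seen only without RFP, backed by the native manipulation, would indicate probable masking and justify continued funding. Unchanged drive despite marker-free overexpression would exclude only that dose for those haplotypes.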